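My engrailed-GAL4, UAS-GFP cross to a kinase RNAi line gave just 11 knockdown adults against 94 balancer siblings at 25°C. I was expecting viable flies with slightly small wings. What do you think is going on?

Most likely the knockdown is killing them during development. With one balanced parent you'd expect about 94 of each class, so survival is only around 12%. Engrailed-GAL4 is active from embryogenesis in every segment's posterior compartment, plus the hindgut and some neurons, so it can do damage well beyond the wing.

I'd consider these causes, in order:

1. The kinase is needed in those other tissues. Try 18°C to weaken GAL4, or use nubbin-GAL4 for a more wing-restricted knockdown. To keep the anterior compartment as your internal control, add tub-GAL80ts, raise at 18°C, and shift to 29°C in second or early third instar.
2. The hairpin has an off-target or insertion effect. Test a second, nonoverlapping hairpin, since matching lethality would point to the kinase. If yours is a VDRC KK line, check for the 40D insertion, which can misexpress tiptop and cause phenotypes by itself.
3. The driver chromosome has poor viability, especially in crowded vials. This is unlikely to explain the whole deficit, but crossing it to a background-matched control, such as mCherry RNAi for TRiP lines, will tell you. If that ratio is also skewed, reduce crowding and get a fresh driver stock.

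The quickest check is to look at the vials you already have. Dead GFP-positive pupae or pharate adults mean late lethality, and opening a few may reveal malformed legs or other defects preventing eclosion. If there are few, do a timed egg collection and follow hatching and pupation. Use a fluorescent or Tubby-marked balancer if it comes from the RNAi parent, because both classes could then be green.

This week I'd set up the control, second hairpin and nubbin crosses together, and repeat the original at 18°C. Mount the wings from your 11 survivors and measure posterior relative to anterior area, separately by sex, but treat them as escapers that probably understate the phenotype.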